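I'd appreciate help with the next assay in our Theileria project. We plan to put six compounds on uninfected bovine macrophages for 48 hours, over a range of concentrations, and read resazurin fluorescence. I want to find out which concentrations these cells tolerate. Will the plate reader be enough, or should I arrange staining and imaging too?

The plate reader will be enough. Viability misleads when it is used to judge antiparasitic activity in Theileria-transformed cells, because those cells can keep growing while a compound reduces their parasites. Your macrophages are uninfected, so there is no parasite reduction to miss, and their health is exactly what you want to measure.

Seed them at a density that keeps the resazurin signal within its linear range. Prepare a dilution series of each compound that spans and exceeds the concentration you intend to use against the parasite, holding the solvent level constant. Include vehicle wells, medium-only blanks and a treatment known to kill the cells. Add cell-free wells containing compound and dye to reveal any interference with the signal.

At 48 hours, add resazurin and incubate all plates for the same time. Calculate percent viability as 100 × (treated − blank) ÷ (vehicle − blank), and repeat on separate days. Plot viability against concentration, and report the range over which each compound leaves the signal close to vehicle.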